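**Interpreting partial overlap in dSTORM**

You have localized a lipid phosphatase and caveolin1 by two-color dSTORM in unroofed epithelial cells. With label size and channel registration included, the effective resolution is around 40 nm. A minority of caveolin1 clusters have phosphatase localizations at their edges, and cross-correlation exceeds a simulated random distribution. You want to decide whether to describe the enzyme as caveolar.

Add clathrin as a third channel on the same membranes, and evaluate caveolae one at a time.

**Possible cause.** Clathrin coats and caveolae are frequent neighbors. An enzyme at the coat margin can fall inside your caveolar scoring radius even with precise localization. Random simulations and evenly distributed membrane probes do not reproduce this arrangement. Nor does the percentage help, since real partners and clathrin proteins can each reach about one caveola in five.

**Remedy.** Register all three channels. Count a caveola as occupied when enzyme localizations within about 75 nm of its center exceed background. Sort caveolae by distance to the closest clathrin edge, initially dividing at one caveolar radius plus your resolution, here about 90 nm. That rule is unvalidated, so repeat with larger distances. Process cavin1 as a positive standard and dynamin2 as a clathrin-associated standard.

**Decision.** Accept the enzyme if it tracks isolated caveolae above both chance and dynamin2 levels. Withhold the claim if it appears only next to clathrin, and take borderline cases to correlative platinum replica electron microscopy.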